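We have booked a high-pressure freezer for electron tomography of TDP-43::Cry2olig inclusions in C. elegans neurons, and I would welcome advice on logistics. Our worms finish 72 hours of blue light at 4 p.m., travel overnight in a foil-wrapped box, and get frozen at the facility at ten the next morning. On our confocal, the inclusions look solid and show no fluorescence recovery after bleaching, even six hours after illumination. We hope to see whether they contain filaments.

Take the lamp to the facility and shift induction so that it ends just before freezing. Your present schedule leaves eighteen dark hours. These inclusions can remain immobile through hour six and nevertheless dissolve at roughly hour twelve, so you could section neurons with mostly nuclear protein and nearly empty neurites. A short bleaching measurement cannot see material draining away over hours.

The half-day estimate is a qualitative one from a low-expression model, and other groups' experience is mixed. Rehearse with your strain first:

1. Box separate plates for 0, 1, 6, 12, 18 and 24 hours, with Cry2olig-only worms alongside. View each plate once, as blue light can restart clustering.
2. Count inclusions in the first 20 micrometers of neurite, obtaining means for illuminated worms (N) and unilluminated worms of equal age (D).
3. Compute the surviving fraction, R(t) = [N(t) − D(t)] / [N(0) − D(0)], and accept only delays that keep it near one.

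Without that curve, freeze everything within six hours of lights-off. Either way, check siblings by fluorescence as you load the carriers.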